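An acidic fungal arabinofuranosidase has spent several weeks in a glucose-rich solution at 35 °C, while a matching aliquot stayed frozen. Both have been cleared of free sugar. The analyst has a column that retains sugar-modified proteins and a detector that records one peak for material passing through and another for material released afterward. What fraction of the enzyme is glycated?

Equating retention with glycation can overcount. If a fraction g is glycated, a boronate column captures a share c of it, and a share n of unglycated protein sticks, then complete elution gives:

Bound area / total area = cg + n(1 − g).

This approaches g when c nears one and n nears zero. Customary 250 mM ammonium acetate or magnesium can raise n, whereas 100 mM alone can keep c high. Therefore, minimize the frozen aliquot's binding by decreasing salt while results remain repeatable, and elute with 400 mM sorbitol. These values come from one enzyme, so check both fractions by intact mass.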